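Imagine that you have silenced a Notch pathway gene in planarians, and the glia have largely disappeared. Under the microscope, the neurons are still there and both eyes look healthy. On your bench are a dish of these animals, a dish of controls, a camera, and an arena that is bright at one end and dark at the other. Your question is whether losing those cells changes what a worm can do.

Most of you would lower the worms gently into the arena and time them. You would probably see both groups reach darkness within a few minutes, and decide that glia hardly matter. But you have asked very little of that nervous system. The defect can stay small until the animal has been stimulated for a long time.

So call that five-minute run "before." Now set both dishes on a shaker, at 50 to 100 rpm, with an LED 25 to 30 centimeters above, and leave them for twenty minutes. Don't count on a few seconds of buzzing, and don't let the water warm. Move them directly to the arena's center for the "after" run. Controls should perform as usual, and if they don't, reduce the challenge. Expect knockdowns to straggle or never arrive.

Score everyone, every minute, with higher numbers toward darkness. Work out each group's after minus before, and subtract the control value from the knockdown value. A negative number is your deficit.

The evidence is still slim, so replicate it. And remember that Notch works in other tissues, so this alone cannot pin the blame on glia.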